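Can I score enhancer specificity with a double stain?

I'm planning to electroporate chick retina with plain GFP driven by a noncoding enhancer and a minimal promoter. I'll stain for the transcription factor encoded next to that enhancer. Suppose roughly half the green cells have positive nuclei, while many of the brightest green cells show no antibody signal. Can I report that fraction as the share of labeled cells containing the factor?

Yes. Overlap becomes circular when the antibody detects the reporter itself, as can happen when a BAC construct leaves a piece of the native protein fused to GFP. Your construct supplies plain GFP with no native coding fragment. Moreover, an antibody that simply detected the reporter would stain the brightest green cells, and in your scenario many of those are blank.

Use your usual staining controls, divide the number of double-positive cells by the total number of GFP-positive cells, and report that as the fraction with detectable factor.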